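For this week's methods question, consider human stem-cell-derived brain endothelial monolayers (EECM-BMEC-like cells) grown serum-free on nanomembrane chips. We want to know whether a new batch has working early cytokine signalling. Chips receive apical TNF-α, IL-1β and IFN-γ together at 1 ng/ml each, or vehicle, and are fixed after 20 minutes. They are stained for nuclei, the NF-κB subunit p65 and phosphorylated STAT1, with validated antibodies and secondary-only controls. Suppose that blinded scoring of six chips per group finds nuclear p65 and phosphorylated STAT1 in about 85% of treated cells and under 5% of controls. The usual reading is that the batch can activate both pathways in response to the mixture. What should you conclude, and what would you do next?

Your reading depends first on whether the dose and timing suit both pathways. At 1 ng/ml, each cytokine is present at a few tens of picomolar, which can signal without filling most receptors. From known kinetics, STAT1 is phosphorylated within minutes, and p65 accumulates in the nucleus over roughly 10 to 30 minutes. The main brakes, newly made IκBα and SOCS proteins, generally take 30 to 60 minutes to act. Fixation at 20 minutes therefore falls where activation should be winning.

Could cytokine be lost to the chip walls without serum to block them? That is plausible in a small channel, but it would weaken the response, and 85% of your cells responded. Could the medium change itself activate p65 through shear or handling? The vehicle chips had the same handling and stayed below 5%. Nonspecific staining is an equally poor explanation, given validated antibodies, secondary-only controls and a signal that depends on treatment. With blinded scoring of six chips per group, neither wishful counting nor one unusual chip could reasonably produce a gap of 80 percentage points.

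A subtler possibility is that one pathway switches on the other through a secreted factor, such as interferon-β. That relay needs transcription, translation and secretion, which would ordinarily take an hour or more, so it does not fit your timing. The mixture does leave open whether TNF-α, IL-1β or both drove p65, since either could cover for the other. However, your claim concerns the response to the mixture, so testing each cytokine separately would answer a different question. Nor do the roughly 15% of negative cells suggest a faulty batch, because individual cells differ in threshold and timing, and a single snapshot will miss some.

None of these alternatives undermines the usual reading, and I would be very confident in it. Conclude that this batch activates both early NF-κB and STAT1 signalling in response to the apical mixture. Record it as having passed, and go ahead with the experiments you intended it for.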